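Dear student,

Anyone told that a gene delivery vector uses either of two receptors would assume that the usual dose works with either. Yet with the coat protein BaEV, human cells bearing only the second receptor admit very little. The dose was established on ordinary cells, where the first does most of the work. What looks like a property of the vector belongs partly to the system that measured it.

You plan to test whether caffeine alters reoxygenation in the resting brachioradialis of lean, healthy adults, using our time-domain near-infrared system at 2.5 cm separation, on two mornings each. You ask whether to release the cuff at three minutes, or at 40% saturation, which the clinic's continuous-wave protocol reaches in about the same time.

That 40% was also established on one system and is headed for another, where it will promise the behaviour of the first. Read the target as the dose and the clinic's oximeter as the ordinary cells. You would expect three minutes and keep your volunteers cuffed for over seven. The analogy can't supply that figure, and the reason for the gap, possibly sampled volume or algorithm, is unsettled.

The rate of desaturation depends heavily on the device. Although a continuous-wave monitor can lose 11 points per minute, the modest evidence for a setup like ours says about 4. So release at three minutes, expecting a fall from 70% to roughly 58%. Confirm occlusion by loss of the finger pulse, use the same probe position on both mornings, and fit reoxygenation from release until the trace crosses baseline.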